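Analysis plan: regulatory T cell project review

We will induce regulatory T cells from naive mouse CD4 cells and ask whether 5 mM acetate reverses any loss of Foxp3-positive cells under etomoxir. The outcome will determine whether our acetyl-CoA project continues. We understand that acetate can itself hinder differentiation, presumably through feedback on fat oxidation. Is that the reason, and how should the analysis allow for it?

**Rationale.** In mouse airway epithelium, 5 mM acetate or citrate reduces differentiation transcripts despite pH adjustment. Feedback is a reasonable conjecture, given that acetyl-CoA and malonyl-CoA restrain fat oxidation, but nonspecific stress would fit as well. Findings are not uniform across laboratories or cell types, and acetate does compensate for lost fat oxidation in fly blood progenitors. We will therefore establish its effect in our T cells directly.

**Primary comparison.** Ahead of metabolite assays, we will compare Foxp3-positive frequency between acetate alone and vehicle of equal pH and sodium content. At least three independent preparations will each include these arms, etomoxir, the combination and a day 0 baseline. If acetate alone reduces the frequency, failed rescue will be classed as uninformative, and a rise in acetyl-CoA would not change that.

**Dose revision.** We will then titrate downward, allowing that tolerability and efficacy might not overlap. We will repeat the rescue at a dose that preserves differentiation and afterwards test acetyl-CoA replenishment under etomoxir.

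**Independent test.** With fat oxidation intact, separate cultures will receive the SLC25A1 inhibitor benzenetricarboxylate or the ATP citrate lyase inhibitor SB204990 from induction. Our provisional doses are 2 mM and 60 µM, respectively. Scoring will follow our normal T cell schedule.

Airway findings also conflict on this point: these drugs can leave ciliation intact in mouse cultures, while knockdown of either target or BMS-303141 reduces it in human ones. We will accept a negative only after demonstrating depletion through histone acetylation and trying knockdown or BMS-303141. Impaired induction would be compatible with a shortage, though it would not establish how etomoxir acts.

**Decision.** We will close the project if a harmless, replenishing dose fails to rescue and depleted cells differentiate normally. If our only adverse evidence is failure at a suppressive dose, the project continues.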